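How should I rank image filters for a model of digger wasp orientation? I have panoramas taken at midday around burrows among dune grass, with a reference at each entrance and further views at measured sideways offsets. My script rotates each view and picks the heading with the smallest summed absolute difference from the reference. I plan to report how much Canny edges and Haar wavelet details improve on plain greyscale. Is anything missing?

You need a fairer pixel baseline. Bright sky against dark grass probably dominates your sum, so greyscale matching lines up nearby silhouettes, which move most when the camera moves. Both filters turn uniform sky into zeros and get credit for that side effect.

Choose a sky threshold from your intensity histogram, and inspect the mask to make sure it spares pale sand. Set the sky to zero in reference and offset views, leaving everything else unchanged. Confirm that this lowers sky-to-terrain contrast. At 1°/px, this alone can move pixels from about last place to level with edges and ahead of wavelets.

Run raw pixels, adjusted pixels and both filters at 0.5, 1, 2 and 4°/px. Report the offset at which 10% of locations have heading errors above 22.5°, and credit a filter only if it beats adjusted pixels. Look for any wavelet advantage at the finest resolution, where distant detail survives.

Evidence for these rankings is limited and mostly simulated, so measure them on your dunes, including with tilt and an obstruction.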